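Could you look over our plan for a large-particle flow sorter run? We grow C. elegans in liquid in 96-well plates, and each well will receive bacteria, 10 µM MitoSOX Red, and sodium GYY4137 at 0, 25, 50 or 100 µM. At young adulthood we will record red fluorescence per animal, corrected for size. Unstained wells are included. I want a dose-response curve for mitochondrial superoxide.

Take the dye out of the treatment wells. GYY4137 at 100 µM can quench 10 µM MitoSOX, so your curve could trace the loss of working probe. Unstained wells cannot reveal that. The evidence is limited and comes from agar, so check your own medium first.

Set up wormless wells with vehicle, donor, dye plus vehicle, and dye plus donor at every dose, keeping your planned mixing order and incubation. Unoxidized dye is dim, so repeat the set in buffer with xanthine and xanthine oxidase. Calculate (dye with donor − donor alone) / (dye with vehicle − vehicle alone). Values below one, beyond replicate scatter, rule out shared wells.

Then pilot a sequential run, since this workaround is unvalidated. Treat without dye, wash three times in M9, and stain every group in the same donor-free MitoSOX mixture, in darkness, just long enough to exceed autofluorescence clearly in controls. Feed for an hour without either reagent before sorting.

Controls given donor briefly before washing should stain normally. Confirm any downward trend with a genetically encoded mitochondrial redox sensor, and measure membrane potential, which drives dye uptake.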